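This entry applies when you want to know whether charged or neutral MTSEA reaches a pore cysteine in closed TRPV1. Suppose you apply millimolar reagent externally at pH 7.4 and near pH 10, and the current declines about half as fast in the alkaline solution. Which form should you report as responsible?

Twofold slowing cannot exclude charged MTSEA. At rat TRPV1 position 679, modification follows that form, yet cutting it at least tenfold this way only halves the rate. Near saturation is the leading explanation, with additional thiolate or changed gating as possible contributors. Dilute twentyfold at pH 7.4. If the time constant rises much less than twentyfold, try fitting it against inverse concentration with a free intercept, checking a third dose. One way to assign the species is then to repeat both doses near pH 10 and favor the form whose inverse concentration better explains the time constants.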